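How can a worse extraction give a better yield? Magnetic particles harvested from bacteria are commonly quantified as total iron. Unbroken cells follow them onto the magnet, and probably raise the reading by bringing both trapped particles and unrelated cellular iron.

Dye labelling of virus-like particles can be just as flattering. Membrane vesicles that purify alongside them may capture almost all the dye, leaving the intended targets dim in a brilliant sample. Each assay pools several contributions and awards them to one.

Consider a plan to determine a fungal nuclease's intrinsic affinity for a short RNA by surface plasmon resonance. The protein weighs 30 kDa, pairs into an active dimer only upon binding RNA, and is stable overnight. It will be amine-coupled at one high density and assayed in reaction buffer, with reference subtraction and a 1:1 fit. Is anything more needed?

The pooled quantity is now RNA leaving the surface. Intact release is the intended target, while cleavage, like the whole cells or vesicles, may add to it unseen. If crowding lets subunits pair, departing products will inflate the off-rate, and affinity will be underestimated. This is the probable reason that a ring nuclease can appear about fifty times weaker on dense chips, although the fungal enzyme needs its own test.

Because the extra contribution would arise during measurement, further purification cannot help. Instead, separate the subunits. Couple six twofold dilutions beginning at 1 µM, and plot KD against immobilised protein for both native RNA and a verified non-cleavable analogue. Accept the native low-density plateau if the analogue supports it. Should the signal vanish before a plateau appears, give an upper bound on KD and use the analogue as a surrogate, noting that its modification may affect binding.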